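To map the gene-silencing complex HUSH on chromosomes, researchers often follow one subunit, MPP8. However, MPP8 also binds with other partners, so its signal can rise where HUSH is being lost. Measuring the defining subunit, TASOR, exposes the difference. Any stand-in that covers more than its intended subject can lend that subject another's behaviour.

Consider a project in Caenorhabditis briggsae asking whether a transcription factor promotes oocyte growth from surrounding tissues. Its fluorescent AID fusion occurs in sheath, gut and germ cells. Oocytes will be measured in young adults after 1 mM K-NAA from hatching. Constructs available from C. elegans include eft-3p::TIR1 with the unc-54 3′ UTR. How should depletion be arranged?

Response to eft-3p would stand in for somatic identity as MPP8 stands in for HUSH. If germ cells also respond, a requirement inside the oocyte would be mistaken for outside support. Because the driver alters cells as well as defining them, separate perturbations are needed alongside a second measurement.

In C. elegans, this driver can strongly deplete germline targets, probably through weak TIR1 expression. Evidence is mixed even there, so in C. briggsae it is a suspicion to test. Measure background-corrected target fluorescence in independently marked germ cells, relative to tagged animals without TIR1. Build germline-only and sheath-only drivers, using sun-1p and lim-7p as candidates, and verify their reach under the same treatment. Assign a somatic role only when oocytes shrink while their own protein is preserved.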